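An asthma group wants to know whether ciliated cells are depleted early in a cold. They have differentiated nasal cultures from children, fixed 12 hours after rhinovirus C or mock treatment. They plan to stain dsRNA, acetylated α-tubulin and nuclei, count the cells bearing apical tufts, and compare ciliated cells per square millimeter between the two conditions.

Let N be the number of mature ciliated cells present, and d the fraction whose apical tubulin has dispersed. Tuft counting returns N(1 − d). Infection can raise d within 12 hours, which mimics depletion even if N is unchanged. FOXJ1 stays roughly stable, so its count does not shrink with d. Therefore, count FOXJ1-positive nuclei for identity, and record tufts separately as an outcome. Findings differ between labs, and FOXJ1 includes immature cells, so verify that tuftless FOXJ1-positive cells are enriched among infected cells relative to neighbors and mocks.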